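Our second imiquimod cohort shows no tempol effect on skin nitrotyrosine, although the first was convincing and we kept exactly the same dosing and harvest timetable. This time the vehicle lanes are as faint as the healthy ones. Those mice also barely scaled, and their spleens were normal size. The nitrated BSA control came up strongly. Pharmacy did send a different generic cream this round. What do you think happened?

Most likely the new cream failed to induce the disease, leaving tempol no rise in nitrotyrosine to prevent. Little scaling, normal spleens and vehicle lanes at healthy levels all point that way, while the strong nitrated BSA signal shows that detection worked. This cohort therefore doesn't contradict your first.

I would consider these causes, in order:

1. The generic is less active in mice. Imiquimod creams are not always interchangeable in this model, because the base affects delivery and contributes to inflammation itself. Check that it is 5%, since 3.75% and 2.5% also exist, and request the original product by manufacturer.

2. Less cream reached the skin. A different texture can change how much is applied or groomed off. Weigh each dose, typically 62.5 mg daily for five to seven days, and rub it into closely shaved skin.

3. The mice were less responsive. This is only worth pursuing if strain, supplier, sex or age changed, in which case match the first cohort.

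The quickest test, after reading the packaging, is a pilot comparing the original cream, the new generic and a bland control cream, with three or four mice each and one operator. Record redness, scaling, skin thickness and body weight daily, then weigh spleens and blot the skin at your usual harvest time. Expect visible disease by day three or four. If only the original works, you have your answer. If neither does, look at application and the animals. If the original is unavailable, pilot branded Aldara.

Meanwhile, run leftover first cohort lysates beside the new ones, and check epidermal thickness by H&E if you have fixed skin. Strong old vehicle lanes and little thickening in the new mice would support failed induction.

For the repeat, reserve enough of one validated lot for the whole study, and set a minimum disease score that the vehicle group must reach before you interpret any tempol effect.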